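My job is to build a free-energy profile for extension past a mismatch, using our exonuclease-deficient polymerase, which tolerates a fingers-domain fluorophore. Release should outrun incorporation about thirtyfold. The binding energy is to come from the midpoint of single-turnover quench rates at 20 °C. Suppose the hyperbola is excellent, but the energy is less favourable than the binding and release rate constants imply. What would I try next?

I would be getting an equilibrium quantity indirectly, through a scheme I had never tested. A fit cannot add a missing process, so it distorts the parameters it has. In NMR studies of peptide binding, forcing free and bound protein to lose signal at the same rate can shrink the fitted bound population and inflate Kd, with the curves still looking fine.

My own constraint is that nucleotide affects the rate only by filling one site. Any further stimulation would push the midpoint upward, and I would draw the bound state's well too shallow. More quench replicates would reproduce the error.

Slow chemistry and a tidy hyperbola do not make the midpoint a net Kd. It can run about four- to thirteenfold high, possibly through activation by a loosely held second nucleotide. So I would next titrate fluorescence with a dideoxy primer, DNA in excess, from far below the midpoint. Since that primer may itself alter binding, I would run stopped-flow with both primers and fit these data globally with the quench results, adding a nucleotide-activated branch only if simpler schemes fail.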